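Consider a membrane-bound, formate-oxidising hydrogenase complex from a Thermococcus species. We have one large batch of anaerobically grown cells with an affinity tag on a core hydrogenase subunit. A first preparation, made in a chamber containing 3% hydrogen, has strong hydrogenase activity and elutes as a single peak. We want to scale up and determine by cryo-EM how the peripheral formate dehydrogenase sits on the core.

Start from what the column selects. Every captured particle carries the tag, but an untagged partner arrives only if it stays bound. With N cores and a retained fraction f, only fN particles show the interface. Hydrogenase activity depends instead on the fraction of cores with undamaged cofactors, so it can be excellent when f is near zero.

Atmosphere can move these fractions in opposite directions. Hydrogen is a substrate and can reduce the complex, which may loosen a contact. E. coli formate hydrogenlyase stays active under hydrogen but loses nearly all FdhF, whereas air preserves some FdhF and damages the [NiFe] site. The mechanism is unproven, and Thermococcus may behave differently.

It follows that f must be measured. Split a portion of the cells, and purify in air and under hydrogen with identical lysis and buffers. After gel filtration, identify the bands by mass spectrometry and estimate:

f ≈ (partner band intensity / partner mass) ÷ (tagged band intensity / tagged mass).

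Scale up the condition with higher f. If that is air, report the structure as air-exposed and interpret its metal sites cautiously.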